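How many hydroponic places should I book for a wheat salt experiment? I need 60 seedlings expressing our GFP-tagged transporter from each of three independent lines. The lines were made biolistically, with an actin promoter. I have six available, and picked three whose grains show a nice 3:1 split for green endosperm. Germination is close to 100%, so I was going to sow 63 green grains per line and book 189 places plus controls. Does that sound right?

Run a small germination test on all six lines before you book. Your arithmetic assumes that green endosperm guarantees an expressing seedling. In biolistic wheat it overpredicts by about a tenth on average, and in the odd line no seedlings express at all. An actin promoter and a 3:1 split do not rule that out. Silent plants in your tanks could make an effective transporter look useless.

Halve around 40 grains per line, including dark ones, record each endosperm, and grow the embryo halves until you can score the tissue you care about. Let a be the number green in both and b the number green only in endosperm. You then need about 60 × (a+b)/a green grains for that line, plus a margin for chance and germination. If three quarters matched, for instance, you would need 80 before the margin. If none match, replace the line, because no amount of extra seed will help.

Don't just add 10% everywhere, since losses are uneven and your construct may behave differently. Germinate on paper, transfer only fluorescent seedlings, and book 180 places plus controls.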